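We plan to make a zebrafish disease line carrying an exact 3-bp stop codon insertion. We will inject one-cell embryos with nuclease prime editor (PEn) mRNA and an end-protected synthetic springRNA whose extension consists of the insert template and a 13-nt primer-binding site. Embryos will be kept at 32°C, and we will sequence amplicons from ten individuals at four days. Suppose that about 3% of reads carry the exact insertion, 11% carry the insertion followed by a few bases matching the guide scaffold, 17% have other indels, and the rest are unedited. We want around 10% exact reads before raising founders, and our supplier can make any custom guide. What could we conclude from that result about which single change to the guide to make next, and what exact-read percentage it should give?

The tempting reading is that blocking reverse transcription at the template–scaffold boundary, with an abasic spacer for example, would convert the scaffold-bearing reads and give 3% + 11% = 14% exact reads.

Those reads do support read-through. Poor delivery, guide degradation or failed priming is unlikely to be the main obstacle, since 3% + 11% + 17% = 31% of reads are edited and nearly half of those contain the insert. Sequencing error would not repeatedly produce scaffold-matching bases.

However, the 14% forecast assumes that a blocked guide's product would be captured as efficiently as the read-through product. These are different repair substrates. A springRNA supplies no homology, so the insert is retained by end joining. The extra scaffold bases lengthen the overhang and might protect the insert from trimming or provide chance pairing with the opposite end. A bare three-base overhang might often be lost, giving unedited sequence or another indel. Scaffold reads could therefore vanish with little gain in exact reads. Reaching 10% requires recovering 10 − 3 = 7 of those 11 percentage points, and nothing in this result measures that recovery.

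The alternative is to add homology to the template, making it a pegRNA. The copied strand could then anneal across the break with the insert in register, and any scaffold-derived tail would be left unpaired and removable. This addresses both the extra bases and the joining step, and early zebrafish embryos are proficient at repair using short homologies. The risk is that some arms will be joined directly, creating duplications, but the mechanism offers a better route to an exact junction than blocking alone.

The result thus shows that priming works and read-through occurs, but it neither establishes the best modification nor predicts a percentage. The change to try next is a homology arm of roughly 10 to 15 nt, keeping the spacer, primer-binding site and end protection. Improvement over 3% is moderately likely, while 10% remains a plausible but unproven target. Before raising founders, inject it alongside the current guide in the same clutch and compare reads exact across both junctions as a fraction of all reads.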